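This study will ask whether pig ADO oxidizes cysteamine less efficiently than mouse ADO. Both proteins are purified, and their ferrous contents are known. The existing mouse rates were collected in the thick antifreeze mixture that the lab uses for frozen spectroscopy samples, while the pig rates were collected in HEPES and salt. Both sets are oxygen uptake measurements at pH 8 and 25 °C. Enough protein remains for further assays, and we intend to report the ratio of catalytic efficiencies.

A ratio taken from the existing data could attribute a solvent effect to species. Such antifreeze mixtures often contain concentrated glycerol, which at 55% increases mouse ADO's kcat/KM about sevenfold. It is thought to favor productive coordination of cysteamine through both sulfur and nitrogen. The evidence is sparse and confined to mouse, so we will measure the pig response and apply no borrowed correction factor.

**We will establish composition first.** Final glycerol content will be calculated for every run, including enzyme carryover. A few percent should matter little, but only matched runs will enter the comparison.

**We will assay both proteins at 0, 40 and 55% by volume.** Each milliliter will receive 0, 500 or 688 µL of 80% glycerol, adjusted for carryover, plus 40 µL of 0.5 M HEPES at pH 8 and 50 µL of 1 M NaCl. Water and reactants will complete the volume. Sucrose, PEG-200 and BSA are excluded because they inhibit mouse ADO. Reductants and chelators will require prior testing.

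**We will standardize handling.** Solutions will be fully mixed and air-equilibrated at 25 °C, with gentle aeration of open incubations to offset slow oxygen transfer. Fresh cysteamine will be added after enzyme, at concentrations spanning KM. Every condition will have an enzyme-free control.

**We will fit each condition separately.** Background-corrected initial rates will be fitted to v = kcat[E][S]/(KM + [S]), with [E] restricted to ferrous protein.

**We will verify product.** Because oxygen uptake may be uncoupled, hypotaurine will be quantified by mass spectrometry after dilution, with separate calibration at each glycerol level. Ferric spectra will not serve as evidence of activation, since that form can appear unresponsive.

**We will report one species ratio per glycerol level.** Each will carry a confidence interval. If the ratios differ, we will conclude that the comparison depends on solvent.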